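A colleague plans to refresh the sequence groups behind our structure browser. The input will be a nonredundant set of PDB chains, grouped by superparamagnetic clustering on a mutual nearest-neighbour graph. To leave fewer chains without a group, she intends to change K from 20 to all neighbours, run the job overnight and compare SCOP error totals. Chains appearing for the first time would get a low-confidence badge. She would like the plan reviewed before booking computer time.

Lock in assignments made at small K before admitting more neighbours. The overnight run would put every existing assignment back in play. For PDB chains, moving from K=20 to all neighbours raises errors by over a third for only a few percent more coverage, and most of those extra errors fall on chains that were grouped already. Why they deteriorate is unsettled.

Her badges would therefore miss most of the damage. First-time chains have about twice the K=20 error rate, but roughly nine in ten still receive the right label.

I recommend this replacement. Keep only pairs with E-values of 0.1 or less, at distance d = −1/log10(E), and begin with K=2. Using 20 spin states, heat from 0.0001 to 2 in increments of 0.01. Give each temperature 200 iterations, starting from the previous temperature's final state, and join neighbours when their spin correlation is above 0.5.

Next, identify the leaf clusters. A cluster counts as a leaf if it melts without breaking into two or more subclusters of three or more chains. Fix the assignments of its members, and let the chain with the lowest total distance to the others stand in for it. Pool these stand-ins with every chain still unassigned, and run the same procedure at K=6, then 20, then 64, and finally with all neighbours.

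Compared with fixed K=20, she can expect roughly 5–10% more chains covered and an error rate about a sixth to a third lower.

The browser should not yet call each leaf a family. Scoring by majority label gives full credit to a family broken into pure pieces, so she should tally how many clusters each SCOP family occupies and merge leaves where necessary. With that included, she should book the computer time for the five staged rounds.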